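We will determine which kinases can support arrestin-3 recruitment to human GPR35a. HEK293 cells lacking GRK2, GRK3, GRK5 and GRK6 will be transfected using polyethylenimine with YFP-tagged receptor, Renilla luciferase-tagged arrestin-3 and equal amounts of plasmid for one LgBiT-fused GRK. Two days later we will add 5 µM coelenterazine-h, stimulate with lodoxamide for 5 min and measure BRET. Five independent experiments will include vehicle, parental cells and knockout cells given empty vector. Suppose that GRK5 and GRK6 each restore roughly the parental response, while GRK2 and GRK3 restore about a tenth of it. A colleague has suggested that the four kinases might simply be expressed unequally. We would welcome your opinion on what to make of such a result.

Your colleague is right that equal amounts of plasmid need not give equal amounts of protein. The question is whether the difference could plausibly produce this pattern.

Parental cells achieve their full response with endogenous kinase levels, and transient transfection usually supplies considerably more than that. Because co-transfected plasmids tend to enter the same cells, the cells generating BRET will also be those making the added GRK. A two- or threefold difference between overexpressed kinases is therefore unlikely to separate full rescue from a tenth of it. For expression to be the explanation, both GRK2 and GRK3 would have to be made very poorly while both GRK5 and GRK6 were made adequately. GRK2 and GRK3 are soluble proteins that normally express well in HEK293 cells.

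The split also follows the kinase subfamilies. GRK5 and GRK6 reside at the membrane, whereas GRK2 and GRK3 depend on recruitment by free Gβγ, so a receptor favouring one pair is mechanistically reasonable. The shared LgBiT tag lets you document relative expression easily by adding HiBiT peptide and substrate to parallel lysates, although I would not expect this to alter the interpretation.

I would take the result as showing that either GRK5 or GRK6 is sufficient to support lodoxamide-induced arrestin-3 recruitment to GPR35a at about the parental level, while GRK2 and GRK3 support it only weakly under these conditions.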